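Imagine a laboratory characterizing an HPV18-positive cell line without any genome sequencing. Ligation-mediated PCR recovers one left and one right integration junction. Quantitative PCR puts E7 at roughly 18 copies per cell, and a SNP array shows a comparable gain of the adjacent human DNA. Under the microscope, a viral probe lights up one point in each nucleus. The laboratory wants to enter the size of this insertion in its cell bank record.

Writing down eighteen repeats could overstate the insertion by including copies from another array. Think about what each instrument sees. Quantitative PCR counts virus wherever it sits. Junction recovery favors abundant junctions, and a chain made solely of virus has just two with the host. The microscope merges close neighbors, and two approximate copy numbers can agree while several copies lie elsewhere.

So we sort before we assign. Cut the DNA once per viral genome, blot it, and probe for virus. Pure viral chains collapse into a band near eight kilobases. Virus-host repeats give bands predicted by the junctions. Multiply those bands' fraction of the signal by eighteen, and you have your estimate. Run a noncutter too, because episomes mimic the chains.

Then look directly, using fiber-FISH on that same passage. Color virus and flank differently, counterstain, and examine about a hundred virus-bearing molecules, including those with no flank. Alternating colors and continuous virus reveal the two arrangements. Molecules snap, so test your estimate against the highest alternating counts.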